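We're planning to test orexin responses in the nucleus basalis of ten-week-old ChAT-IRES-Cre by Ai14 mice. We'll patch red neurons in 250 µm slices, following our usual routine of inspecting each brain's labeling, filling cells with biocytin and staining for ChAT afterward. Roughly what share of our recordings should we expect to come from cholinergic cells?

You are choosing adult cells with a tag that they could have acquired at any stage. This causes trouble if the driver was once active in other cell types nearby, because they stay bright. It probably explains why a Vgat-Cre cross can label most cholinergic neurons in this region. With that driver, I'd inject adults with about 30 nl of Cre-dependent AAV and record after four weeks.

Your driver is ChAT-Cre, though, and with Ai14 in the basal forebrain it is usually as specific as virus. Expect nearly all recordings, about 97% or more, to be cholinergic. Other labs' experience is not uniform, but your routine already provides the necessary check. Go ahead with the cross, confirming as usual that at least 95% of red cells stain for ChAT.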